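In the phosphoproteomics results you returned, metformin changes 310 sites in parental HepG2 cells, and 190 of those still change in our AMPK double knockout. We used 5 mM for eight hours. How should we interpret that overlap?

Taken at face value, about 60% of the responding sites don't require AMPK, which is plausible at 5 mM. That dose inhibits complex I and, over eight hours, alters energy charge, redox state and mTORC1 signalling with or without AMPK. It is also far above the tens of micromolar in patients' plasma, so be cautious about therapeutic relevance.

The other 120 sites are only candidates for AMPK dependence, since some will have narrowly missed significance, and the shared 190 may include weakened or reversed responses. Plot the fold changes in the two lines against each other and test the genotype by treatment interaction, correcting for protein abundance where possible.

Check ACC1 Ser80 (Ser79 in rodents) and Raptor Ser792 first. If they still respond in the knockout, blot for both catalytic subunits to look for residual AMPK. Also compare ATP and viability, because knockout cells can suffer greater energy stress and change the same sites for different reasons.

Next, I would treat both lines with a direct activator such as MK-8722, at about 1 to 10 µM for an hour, alongside 0.5 and 5 mM metformin at two and eight hours. Sites that respond to both drugs only in parental cells are your strongest AMPK targets. Check the shared 190 against the activator too, since metformin could reach an AMPK-regulated site by a second route and mask AMPK's role. A low-dose rotenone arm would show which shared sites follow from complex I inhibition.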